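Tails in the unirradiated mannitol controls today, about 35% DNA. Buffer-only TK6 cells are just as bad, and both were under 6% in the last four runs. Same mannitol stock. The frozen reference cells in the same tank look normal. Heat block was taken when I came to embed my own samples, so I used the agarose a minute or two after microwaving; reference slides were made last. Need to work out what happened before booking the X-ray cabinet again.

The agarose was almost certainly too hot. A minute or two after microwaving it can still be well above 50 °C, enough to damage cells on contact, and it would have cooled by the time you made the reference slides. Their normal appearance clears the lysis and electrophoresis, and the buffer-only tails clear the mannitol.

Next time, melt the low melting point agarose early, aliquot it and hold it at 37 °C for at least 15 minutes, checking the temperature in a spare tube. A beaker of 37 °C water will do if the block is taken.

You can confirm this without the cabinet. Embed untreated TK6 and reference cells in equilibrated agarose, and put some of the same TK6 suspension into freshly microwaved agarose. If only the hot gels have tails and the others are back under 6%, book the X-rays.

If the TK6 cells still have tails at 37 °C, look at the culture and harvest, which the frozen references bypassed. Check viability, keep the density below about a million per mL and make fresh treatment buffer, then thaw a new vial if it persists. Any irradiated samples embedded today will need repeating, as that much background can't reliably be subtracted.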